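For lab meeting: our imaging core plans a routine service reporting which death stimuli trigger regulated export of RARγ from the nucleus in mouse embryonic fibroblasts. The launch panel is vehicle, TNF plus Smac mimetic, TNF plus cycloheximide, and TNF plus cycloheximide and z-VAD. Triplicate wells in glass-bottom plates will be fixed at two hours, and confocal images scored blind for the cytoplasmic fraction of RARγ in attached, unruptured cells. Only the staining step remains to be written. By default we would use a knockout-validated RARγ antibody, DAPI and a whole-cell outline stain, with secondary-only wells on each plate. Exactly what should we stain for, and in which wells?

Your default stains establish where RARγ is. The knockout validation covers antibody specificity, the secondary-only wells cover background, and DAPI with the outline stain defines the compartments even as cells shrink. Your service, though, will report regulated export, so it matters how the protein reached the cytoplasm.

TNF with Smac mimetic or cycloheximide can activate caspases within two hours. Caspases cleave nuclear pore components, allowing soluble nuclear proteins to leak out while the cell is still attached and its plasma membrane intact. Selecting unruptured cells therefore does not exclude leakage, and DAPI will not reliably reveal it because DNA stays put. The z-VAD arm does not settle the matter either. It could suppress both leakage and caspase-dependent export, and it can redirect these cells into necroptosis, with its own permeability changes. Cycloheximide does rule out newly made RARγ as the source in its two arms, but leakage remains possible in every treatment.

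You therefore need a bystander protein, seen in the same cell, that would escape if the barrier failed. Histones and lamins are anchored and would falsely reassure you. HMGB1 can be actively exported and sticks to apoptotic chromatin, while RXR could travel with RARγ. PCNA is a reasonable candidate because it has a large soluble nuclear pool, although its suitability in your fibroblasts is my judgment and needs confirming.

Without such a marker, you risk routinely reporting leaky nuclei as export. Stain for RARγ, DAPI, the cell outline and PCNA in a fourth channel in all three replicate wells of every condition, including vehicle, on every plate. Use formaldehyde fixation to retain the soluble pool, and keep your secondary-only wells. Before launch, confirm once that PCNA is nuclear in healthy cells and escapes from nuclei known to be leaky. Then report export only where RARγ moves out while PCNA stays in, and report movement of both as loss of nuclear integrity.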